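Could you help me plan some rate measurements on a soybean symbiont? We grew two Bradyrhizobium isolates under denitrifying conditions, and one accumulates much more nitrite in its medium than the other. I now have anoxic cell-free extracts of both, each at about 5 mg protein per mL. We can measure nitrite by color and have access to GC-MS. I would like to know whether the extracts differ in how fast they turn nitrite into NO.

The customary setup for a gas-forming reaction is a sealed vial on a shaker, which assumes that mixing can only help. In anammox extracts supplied with ascorbate and phenazine, however, shaking has been found to reduce activity, even though a larger headspace increases it. The finding is sparsely documented and unexplained, and it may not hold for your isolates. Decide on gas space and agitation separately.

1. Make up oxygen-free 200 mM phosphate at pH 6.2, containing 0.2 mM phenazine ethosulfate and 1 mM ascorbate. Treat this anammox recipe as a starting point. Going below that pH or beyond 2 mM ascorbate invites abiotic nitrite loss.
2. Add 20–40 µg protein per mL, followed by 0.5 mM nitrite. Seal just 0.3 mL in each 20 mL vial, giving NO a short path into a large gas volume.
3. Before comparing isolates, run standing and shaken replicates of each at 30 °C in the dark, with enzyme-free blanks for both treatments. Keep the vials still from then on unless shaking clearly improves the corrected rate. This check matters especially if your extracts are fast, because diffusion might then fall behind NO production.
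4. Follow nitrite for two to four hours, including some early points. Dilute any extract that does not give a straight decline, and use identical incubation conditions for both isolates.
5. Divide the blank-corrected loss in µM/s by the protein concentration in mg/mL. Compare the resulting nkat/mg values across independent cultures.
6. Drop ascorbate and mediator in turn to confirm that the reaction needs both.
7. Check the products by GC-MS, using ¹⁵N-nitrite under helium. Including dissolved gas from Henry's law, NO + 2 × N₂O + 2 × N₂ should account for the moles of nitrite used, with negligible ammonium. NO alone would understate turnover if your extracts reduce it further.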